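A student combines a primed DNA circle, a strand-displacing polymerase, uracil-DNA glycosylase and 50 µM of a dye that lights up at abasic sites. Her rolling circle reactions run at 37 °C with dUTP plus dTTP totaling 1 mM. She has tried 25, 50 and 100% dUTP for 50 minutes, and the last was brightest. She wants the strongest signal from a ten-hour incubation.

**Question 1. Do her readings identify the best mixture for ten hours?**

No, because the ranking reverses with time. High dUTP fractions lead for roughly the first 100 minutes, but fractions below about 2% can be expected to finish brighter in a long incubation. She stopped too early to see this, and her series omitted the likely winner. More 50-minute replicates would only make her more confident in the wrong choice. Her starting guess should be about 1%.

**Question 2. How should she find the right fraction?**

She should first fix ten hours as the time at which conditions are judged. Defining f = dUTP/(dUTP + dTTP), she prepares 0, 0.5, 1, 2, 10 and 100%, holding the sum at 1 mM. Thus 1% means 10 µM dUTP and 990 µM dTTP. Each reaction also gets 1 mM of each other nucleotide, 50 µM dye and 20 U/mL glycosylase.

She records fluorescence at 37 °C for all ten hours, subtracts the dUTP-free control and ranks the final values. She checks whether the low fractions keep climbing while the high ones flatten. If 0.5% wins, she extends the series downward. Finally, she replicates the winner and its neighbors.

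**Question 3. Why might additional uracil fail to give additional light?**

Possible sites equal roughly f times the dUTP plus dTTP consumed. If her whole 1 mM is used, sites outnumber her 50 µM dye above 5%. That is a stoichiometric guide rather than a measured threshold. Closely spaced dyes also quench one another and destabilize the duplex in which they shine best.

Crowding remains an unproven explanation, and the evidence for the reversal is narrow. She should measure the crossing time and the gain herself, and titrate again whenever the template, enzyme, dye or nucleotide concentration changes.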